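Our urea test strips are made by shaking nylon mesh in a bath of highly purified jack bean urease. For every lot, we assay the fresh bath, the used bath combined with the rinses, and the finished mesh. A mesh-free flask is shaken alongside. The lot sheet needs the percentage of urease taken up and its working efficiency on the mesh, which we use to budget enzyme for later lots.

1. Determine uptake in milligrams of protein, by subtracting the used bath and rinses from the fresh bath. Lost activity is an unsafe substitute, because moving mesh may inactivate free urease while the mesh-free flask stays unharmed.
2. Zero the assay on buffer shaken with mesh, and investigate any sediment. This keeps shed material and precipitated protein from falsifying uptake.
3. Enter 100 × uptake/protein supplied as the percentage taken up. This requires nearly pure urease, so it is invalid for crude bean meal extract.
4. Enter 100 × mesh units/(uptake × fresh bath U/mg) as the efficiency, keeping assay conditions identical. This judges the mesh only on enzyme it holds. Activity-only arithmetic can roughly halve this entry and double the previous one, especially when uptake is low.
5. Check whether U/mg in the used bath has dropped by more than replicates vary. The twofold estimate comes from other materials, so this is how we detect inactivation with ours.
6. If it has dropped, test a lower shaker speed. Compare units per gram of mesh before switching, since gentler loading can produce weaker strips.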